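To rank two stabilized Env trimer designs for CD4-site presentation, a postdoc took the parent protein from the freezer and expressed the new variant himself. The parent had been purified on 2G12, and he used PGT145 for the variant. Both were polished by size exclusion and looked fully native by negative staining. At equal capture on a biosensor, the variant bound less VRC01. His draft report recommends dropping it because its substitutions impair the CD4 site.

This comparison cannot assign the loss to the substitutions, because the column changed along with the design. PGT145 binds the apex, but the molecules it retains can be differently glycosylated all over. Such material can bind less CD4-site and V3-glycan antibody than the broader population recovered by 2G12, with no visible change in shape. That direction is known for just one genotype and needs checking here.

He should express both designs in parallel, send half of each harvest through each column, and polish all four samples identically. He should then repeat the binding measurements at matched capture, covering the apex, V3-glycan site, CD4 site, interface, fusion peptide and gp41, with none serving as a normalizer. Fab titrations will give the number bound per trimer as (maximum Fab response / captured trimer response) × (trimer mass / Fab mass).

A deficit that follows PGT145 in both designs points to purification. One that persists in the variant after the less selective 2G12 column supports his interpretation. Until then, the variant should stay on the shortlist.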